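A microscopist would naturally expect averaging to cure a height error. But a scanning ion-conductance pipette hovers closer to strongly charged surfaces, making them read too low, and averaging scans at opposite voltages doesn't cancel this. Weakly charged layers on top look too thick. In general, an error tied to a property of the sample stays with the sample.

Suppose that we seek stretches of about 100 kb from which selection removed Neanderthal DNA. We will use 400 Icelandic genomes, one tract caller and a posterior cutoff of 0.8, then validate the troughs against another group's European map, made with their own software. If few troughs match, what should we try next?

Again, the reading depends on a local property besides the one we want.

| Microscopy | Ancestry mapping |
|---|---|
| Apparent height | Called frequency |
| Surface charge | Recombination rate |
| Hovering gap | Chance of detecting a tract |
| Averaging scans | Averaging genomes |

High recombination shortens tracts and probably creates false troughs, which we might credit to selection. More genomes cannot restore a tract that is missed in every carrier. And whereas the pipette's gap can be modelled, we have no established correction to apply.

The next step is to find the usable resolution. Neanderthal maps agree weakly at tens to hundreds of kilobases, even for the same people, and well only above several megabases. Run several callers on our genomes, with mean posteriors and different cutoffs, and correlate their Haar wavelet coefficients scale by scale. Check each against recombination too, since some callers and cutoffs give suspect negative correlations at fine scales. Then seek depleted regions only at scales where the maps agree.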